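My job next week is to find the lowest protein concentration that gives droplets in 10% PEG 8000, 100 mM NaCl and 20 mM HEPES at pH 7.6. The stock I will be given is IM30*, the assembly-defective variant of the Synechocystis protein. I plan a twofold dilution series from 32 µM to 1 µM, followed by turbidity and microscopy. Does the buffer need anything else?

Urea would be called for if I had wild-type IM30, whose assembled state leads to aggregates in PEG and salt. My stock is IM30*, though, so there are no barrels to take apart. It forms droplets in this buffer as it is, and urea would only weaken the condensation I want to measure. I expect the onset at roughly 4 µM, comfortably inside my range. I'll run the series as planned, reading 350 nm at five minutes and checking for droplets by differential interference contrast at fifteen.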